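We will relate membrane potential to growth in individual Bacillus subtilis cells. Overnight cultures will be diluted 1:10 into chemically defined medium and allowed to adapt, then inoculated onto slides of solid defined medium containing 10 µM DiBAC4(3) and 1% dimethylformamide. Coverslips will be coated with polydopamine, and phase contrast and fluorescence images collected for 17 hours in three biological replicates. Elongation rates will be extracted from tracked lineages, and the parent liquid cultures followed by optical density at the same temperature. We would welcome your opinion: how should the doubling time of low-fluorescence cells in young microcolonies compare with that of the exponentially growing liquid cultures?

The comparison depends on whether the slide imposes a limit that the flask does not. DiBAC4(3) is anionic and largely excluded by a polarized cell, so low fluorescence selects energized cells, which should be capable of normal growth.

Continuous dye exposure is the first concern. At 10 µM, one femtolitre of medium holds roughly 6,000 dye molecules, and a potential of about −120 mV lowers the free internal concentration around a hundredfold. Membrane binding adds to the load, but appreciable slowing would require an ion leak that competes with respiratory proton pumping. Unlike cationic dyes, which concentrate inside energized cells, this oxonol accumulates mainly in cells that are already depolarized. Substantial inhibition is therefore unlikely. The 1% dimethylformamide and modest illumination should also be tolerated, while polydopamine limits dye adsorption to the glass.

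Supply is the second concern. As rough estimates, a 50 µL pad holds 10 nmol of dissolved oxygen, and a growing cell uses 5 fmol per hour. Ten thousand cells would consume only about 0.5% of that stock per hour, whereas a million would exhaust it in about two hours without replenishment. Oxygen diffuses across a 10 µm colony in well under a second, and a carbon source at millimolar concentration is more plentiful still. With hourly doubling, however, 17 hours permits roughly a hundred-thousandfold increase, so oxygen limitation and crowding are likely late in the recording. They should have little effect on the first few generations of a sparse inoculum.

Low-fluorescence cells in young microcolonies should therefore double at about the same rate as the exponential liquid cultures, perhaps slightly more slowly. The appropriate comparison is ln 2 divided by the specific elongation rate against the optical density doubling time, excluding any initial lag after transfer and the late, crowded frames.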